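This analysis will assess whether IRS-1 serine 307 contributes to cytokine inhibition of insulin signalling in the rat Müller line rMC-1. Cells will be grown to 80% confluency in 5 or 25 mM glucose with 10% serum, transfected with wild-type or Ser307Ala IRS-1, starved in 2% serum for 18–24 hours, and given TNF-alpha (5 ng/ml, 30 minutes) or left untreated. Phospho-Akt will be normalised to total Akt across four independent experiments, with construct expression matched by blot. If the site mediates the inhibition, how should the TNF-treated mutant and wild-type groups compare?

If this experiment misled you despite matched expression and clean blots, I would look first at what was driving Akt. You list no insulin pulse, so you are measuring signalling sustained by 2% serum, including its insulin and IGFs. That can run through IRS-1 and be inhibited by TNF-alpha, but a weak input could leave little to suppress. Your untreated wild-type cells will reveal this: if TNF-alpha produces a clear fall, you have a usable window. A brief insulin challenge would tie the result specifically to insulin.

Another possibility is a false negative from endogenous IRS-1. Matched blots don't tell you what fraction of cells took up the constructs, and untransfected cells would remain sensitive in both groups. With a third of cells transfected, even complete protection might look like roughly one-third rescue. This would shrink the difference without reversing it, so it matters mainly when interpreting a small or absent effect.

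The line could also have lost some Müller cell proteins through passage or starvation, which an Akt blot would never show. To change this comparison, however, that drift would have to disrupt the TNF or IRS-1 pathway itself. Both constructs go into the same cells, a day in 2% serum is mild, and a wild-type response demonstrates that the cells still respond. Marker loss would limit extrapolation to the retina, but is unlikely to create a difference between constructs.

If serine 307 mediates the inhibition, TNF-treated Ser307Ala cells should have higher phospho-Akt relative to total Akt than TNF-treated wild-type cells. Wild type should fall below its untreated control, while the mutant should stay near its own or fall less. Compare those proportional falls within each glucose condition, since the mutation or high glucose may shift the baseline. Partial protection would still support a contribution from the site.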